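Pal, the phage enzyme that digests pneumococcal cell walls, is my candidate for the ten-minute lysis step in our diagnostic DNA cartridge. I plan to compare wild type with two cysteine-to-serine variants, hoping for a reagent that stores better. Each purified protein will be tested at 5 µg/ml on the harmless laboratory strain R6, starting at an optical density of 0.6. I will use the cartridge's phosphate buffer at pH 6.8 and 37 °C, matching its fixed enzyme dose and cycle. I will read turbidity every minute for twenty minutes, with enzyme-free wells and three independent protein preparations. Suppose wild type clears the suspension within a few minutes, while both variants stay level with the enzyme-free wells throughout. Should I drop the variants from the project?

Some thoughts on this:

Turbidity falls when cells break open and stop scattering light, so a trace level with the enzyme-free wells means that most cells have kept their structure. The cartridge needs released DNA, which raises the possibility that a variant frees DNA without clearing the suspension. That is unlikely here. Pal cuts the wall, and a chromosome cannot readily escape until the wall is substantially breached, whereupon internal pressure bursts the cell and scattering drops. A little lysis could hide within the noise, but it would be far below the wild-type yield.

Pneumococci also carry their own autolysin, which might make the wild type look better than it is. The enzyme-free wells account for spontaneous lysis, however, and any autolysis triggered by wall damage would be equally available to an active variant. Rapid clearing by wild type also shows that the cells, buffer and reader can reveal activity.

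A failed purification could condemn a good protein unfairly, but the same failure in three independent preparations makes an accident improbable. Pal relies on a catalytic cysteine, and replacing that residue would be expected to cripple it, while substitutions elsewhere could disturb folding. The traces would not distinguish these explanations, but either would leave an unusable reagent.

The largest inference is from failure under one condition to rejection altogether. The variants might work at a higher dose, at another pH or over several hours, which would matter if the claim were that they lack all activity. Here the dose, buffer and temperature are those of the cartridge, and the observation lasts twice as long as its lysis step. Better storage could not compensate, because it would only preserve activity that is already inadequate in fresh protein.

On that result, both variants should be dropped. It is very unlikely that either would serve in this cartridge, and the comparison as planned is sufficient to make that decision. Wild-type Pal remains the candidate for the lysis step.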